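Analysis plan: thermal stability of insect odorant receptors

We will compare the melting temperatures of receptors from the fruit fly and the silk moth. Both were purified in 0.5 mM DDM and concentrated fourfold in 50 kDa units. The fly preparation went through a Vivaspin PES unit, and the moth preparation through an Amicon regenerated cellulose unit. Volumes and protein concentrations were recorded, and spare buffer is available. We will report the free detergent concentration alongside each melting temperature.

We will estimate detergent separately for each device, since comparing micelle mass with the cutoff does not predict retention. Free DDM will be calculated as initial × [1 + cf × (fold concentration − 1)].

At this starting concentration, the empirical factor cf is approximately zero for 50 kDa PES and 0.6 for 50 kDa cellulose, as it is for 30 kDa PES. We therefore expect about 0.5 mM in the fly sample and 1.4 mM in the moth sample. Because these factors are provisional, we will verify them by assaying matched buffer-only spins and equalize the detergent before comparing stability.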